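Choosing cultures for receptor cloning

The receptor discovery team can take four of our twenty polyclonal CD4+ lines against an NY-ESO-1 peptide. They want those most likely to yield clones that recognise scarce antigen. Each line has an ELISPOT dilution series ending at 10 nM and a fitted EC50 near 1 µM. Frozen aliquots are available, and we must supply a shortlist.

1. Do not shortlist by EC50. Cloning seeks a line's best cells, whereas EC50 tracks its typical cells. Rare sensitive clones mainly add a low-dose tail.
2. Thaw aliquots of matched expansion and confirm similar frequencies of specific cells, so that the ranking is fair.
3. Test 10,000, 3,000, 1,000, 300, 100, 30, 10, 1, 0.1 and 0.01 nM, because the old series may have ended too soon. Start with 30,000 cells per well in duplicate, plus several peptide-free wells, so that faint responses are measurable.
4. Rank by the lowest dose whose raw count reaches twice background. Require about five excess spots and positive higher doses, so that noise cannot win a place.
5. Compare backgrounds and rescale each curve to its maximum. Doubling the response can halve the last positive dose without changing avidity, so favour lines whose tails survive rescaling.
6. Repeat the leading candidates before handing them over. Evidence for this readout is limited, and this antigen may produce no tails. Once clones are isolated, their individual EC50s will test your choice.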